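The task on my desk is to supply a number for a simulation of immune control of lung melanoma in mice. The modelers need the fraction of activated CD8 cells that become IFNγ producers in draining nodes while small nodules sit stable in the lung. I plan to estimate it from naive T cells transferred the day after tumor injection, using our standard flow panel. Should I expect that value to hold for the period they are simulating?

It could be much too high. Stable, established nodules can activate CD8 cells yet yield few IFNγ producers, even with uninvaded nodes, while next-day transfers can respond well. Other labs' results are mixed, so I need our own measurement.

I will add day 7 recipients and a noninvasive line, then measure division, IFNγ and nodal tumor five days after transfer. Day 1 stays as my positive control. Whether or not the values agree, I will give the modelers the IFNγ-positive fraction of divided cells from day 7 mice with tumor-free nodes.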